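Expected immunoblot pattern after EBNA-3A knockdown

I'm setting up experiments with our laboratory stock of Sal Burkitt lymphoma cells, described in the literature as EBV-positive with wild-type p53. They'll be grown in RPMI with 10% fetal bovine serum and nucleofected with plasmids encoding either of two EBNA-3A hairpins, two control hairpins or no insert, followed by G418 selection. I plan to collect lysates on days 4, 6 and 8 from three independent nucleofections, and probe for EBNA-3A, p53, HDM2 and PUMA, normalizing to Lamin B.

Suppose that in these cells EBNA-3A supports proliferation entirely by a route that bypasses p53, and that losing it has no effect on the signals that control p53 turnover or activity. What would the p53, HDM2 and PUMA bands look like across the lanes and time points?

Reading p53, HDM2 and PUMA as a pathway relies on cells having functional p53, whose stabilization induces the other two. Burkitt lines often carry TP53 mutations, and a laboratory stock can differ from its published description. Nothing here suggests that this one does, however, and a mutation would mainly alter baseline intensity, typically giving abundant p53, without creating a difference between hairpins. It matters for interpreting a negative result, so a DNA-damage positive control is useful.

Nucleofection and G418 can themselves stress cells and activate p53. The empty-vector and control-hairpin cultures receive the same treatment, and much of the acute response should have faded by day 4. Any remainder could shift all lanes together between harvests, making same-day comparisons the appropriate ones.

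Normalization assumes stable Lamin B, which can be cleaved in apoptosis or reduced in senescence. Extensive death or senescence would be needed to create a convincing false increase, and slower proliferation alone implies neither. A total-protein stain would reveal such a problem.

Under the stated supposition, EBNA-3A should fall with both targeting hairpins, while p53, HDM2 and PUMA should each be about equally intense in the knockdown, control-hairpin and empty-vector lanes on days 4, 6 and 8. They should remain near their basal levels, apart from any shared drift during selection, even as the knockdown cultures grow more slowly. A reproducible rise in p53 together with HDM2 and PUMA, confined to both knockdowns, would argue against the supposition.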